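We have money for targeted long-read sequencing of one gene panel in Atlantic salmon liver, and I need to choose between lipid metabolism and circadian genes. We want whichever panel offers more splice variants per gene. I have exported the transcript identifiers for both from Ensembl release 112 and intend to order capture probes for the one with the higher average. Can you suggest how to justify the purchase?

Before ordering, tabulate transcripts per gene across the entire release. Expect an apparently technical ceiling at ten, which makes a ten mean "at least ten". Plain averages could therefore undersell the very panel you want.

If you see that stop, list the genes at ten separately and calculate their fraction in each panel. Average only the remaining genes in both, remembering that this describes those genes and does not recover the full means. If the fractions and averages favour different panels, the annotation leaves your choice unsettled. Check the genes at ten against any existing long reads before committing.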